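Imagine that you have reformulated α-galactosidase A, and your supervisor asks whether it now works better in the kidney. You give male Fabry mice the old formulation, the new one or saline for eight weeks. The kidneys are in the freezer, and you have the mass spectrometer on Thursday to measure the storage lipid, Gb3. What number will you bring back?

You probably want to add up every Gb3 peak. But roughly half of that kidney lipid carries extra hydroxyls on its ceramide, and it hardly budges with treatment. Your total has a floor, so an excellent formulation and a merely decent one land close together.

Instead, collect the species with zero, one and two extra hydroxyls, and make three sums per mouse. Judge your formulations on the non-hydroxylated sum, dividing the new group's geometric mean by the old group's. Then show the other two sums alongside it, because that lipid is still there.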